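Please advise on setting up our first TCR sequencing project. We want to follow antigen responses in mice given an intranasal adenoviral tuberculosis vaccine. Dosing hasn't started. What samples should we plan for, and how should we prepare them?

Plan on blood before dosing and around day 14, then lung, airway lavage, mediastinal nodes and spleen at harvest. Lung matters most, because blood can underrepresent intranasal responses. I'd harvest separate cohorts at two to three weeks and around eight weeks, with six to eight mice per group, including empty-vector controls matched for production, dose, route and schedule. Sequence those controls at every time point, because the vector alone may reduce bulk diversity as much as the vaccine does. V and J usage and the share of the repertoire in clones above 1% may separate the groups better.

- Collect about 100 microliters of blood, within your approved limits, into an RNA stabilizer made for blood.
- Inject fluorescent anti-CD45 intravenously three minutes before euthanasia to distinguish circulating from tissue cells. Add this to your animal protocol now.
- Digest lung with collagenase and DNase for 30 to 45 minutes at 37°C. Press nodes and spleen through a strainer, and keep lavage cold.
- Sort antigen-specific cells with tetramers, or by activation markers after peptide stimulation, since sequence alone won't reveal specificity. Keep total CD4 and CD8 fractions too.
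- Sort small populations directly into lysis buffer and store at minus 80°C. Keep mice separate, as most clones are individual.

Have a core make bulk TCR beta libraries with unique molecular identifiers, using comparable inputs and recording cell counts. Choose single-cell sequencing on fresh cells instead if you need paired chains or phenotypes.

Rehearse everything on two spare mice before dosing, especially finding the mediastinal nodes, which are tiny in unvaccinated animals.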